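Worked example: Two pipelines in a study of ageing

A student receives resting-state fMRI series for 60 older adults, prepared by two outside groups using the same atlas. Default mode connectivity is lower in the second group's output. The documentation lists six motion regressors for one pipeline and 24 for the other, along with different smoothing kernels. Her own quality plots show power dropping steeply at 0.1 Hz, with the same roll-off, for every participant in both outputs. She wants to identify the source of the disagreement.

Documented differences can mislead when a labelled step never took effect. ABIDE's "filtered" NIAK series, for example, are the same as its unfiltered ones, while its other three pipelines are band-passed. Such a mismatch leaves substantial power above the upper cutoff in one output. Here the student's spectra show the same attenuation in both, so she can proceed directly to the documented differences.

Motion regression is a reasonable first candidate, because movement can add shared variance to regional signals. She should ask for one pipeline to be rerun with the other's motion model, with everything else held fixed. After converting correlations with z = arctanh(r), she calculates each participant's default mode gap before and after the change. The reduction estimates the motion model's contribution.

She then restores the original setting and tests smoothing in the same way, followed by any differences in scrubbing, slice timing or registration. Her report gives the measured contribution of each step she varied and describes the rest as untested.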